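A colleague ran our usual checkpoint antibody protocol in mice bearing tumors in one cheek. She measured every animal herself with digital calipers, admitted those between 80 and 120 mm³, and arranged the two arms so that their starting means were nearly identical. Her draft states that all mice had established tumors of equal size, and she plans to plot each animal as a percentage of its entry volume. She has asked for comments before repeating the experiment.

The claim of established, equal tumors should come out of the draft. At that entry size, much of what calipers enclose is ordinary cheek, and some admitted mice may have had virtually no tumor. Matching means therefore does not show balance, and having one careful operator leaves the bias intact. The percentage plots should go too, because inflated starting values understate growth. She can report later absolute volumes or time to a large threshold, stating how the mice were allocated.

The repeat should begin with CT. An automated comparison of each implanted cheek with the mirrored healthy side gives the excess volume. She should inspect the overlays, rescan some repositioned mice, and set a fresh entry size above the detection floor, expecting enrollment to come later. Randomization should use blocks of scanned volume, and percentages should use scans only. Failing that, she should randomize on a preset day and omit percentages.

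Evidence here is thin, and the fallback is unvalidated. Blind measurements of tumor-free cheeks would reveal each method's floor in her hands.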